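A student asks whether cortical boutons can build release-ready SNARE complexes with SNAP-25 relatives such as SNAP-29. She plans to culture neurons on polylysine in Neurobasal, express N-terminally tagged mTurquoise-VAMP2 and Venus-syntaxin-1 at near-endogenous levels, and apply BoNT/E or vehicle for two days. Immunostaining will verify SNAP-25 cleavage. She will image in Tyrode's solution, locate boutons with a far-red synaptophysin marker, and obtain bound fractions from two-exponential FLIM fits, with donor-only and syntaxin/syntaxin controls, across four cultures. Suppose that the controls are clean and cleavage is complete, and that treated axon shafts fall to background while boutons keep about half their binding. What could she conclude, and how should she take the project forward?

What happens to a SNAP-25 molecule when BoNT/E reaches it? It loses its last 26 residues, but the rest stays attached to the membrane through its palmitoylated linker. It keeps its entire first SNARE helix and the N-terminal part of its second. Complete cleavage therefore does not mean that SNAP-25 has gone.

SNARE complexes zipper from their N-termini towards the membrane, and her fluorophores sit at the end where assembly begins. The truncated protein could plausibly hold syntaxin and VAMP2 in a loose, partly zippered complex that gives FRET but cannot drive fusion. Boutons concentrate docked vesicles, Munc13 and Munc18, which could keep forming or stabilising such intermediates. Munc18 can also hold syntaxin and VAMP2 together before any SNAP-25 relative joins. Shafts have little of this support, so their fall to background does not show that the bouton signal needs a substitute protein.

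I also wonder about old complexes, which resist the toxin while assembled. Two days of NSF-driven turnover and complete cleavage make these a weaker explanation. Near-endogenous expression and clean controls argue against simple crowding or a fitting artefact. Prolonged toxin exposure can injure neurons, and silencing can remodel boutons, which makes the exact fraction uncertain, but neither would identify what holds the pair together.

She can conclude that some VAMP2 and syntaxin remain closely associated in boutons after cleavage. I am fairly sure that calling these release-ready SNAP-29 complexes risks mistaking stalled intermediates for functional ones. I would make two changes. First, she should repeat the measurement after acute genetic removal of SNAP-25, before neurons deteriorate, with and without re-expression of residues 1–180. Binding that disappears and returns with the fragment would implicate the cleavage product. Second, she should measure evoked and sucrose-triggered release in the same conditions. Only if both binding and release persist without SNAP-25 would a relative become the leading explanation and SNAP-29 depletion be worth pursuing.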